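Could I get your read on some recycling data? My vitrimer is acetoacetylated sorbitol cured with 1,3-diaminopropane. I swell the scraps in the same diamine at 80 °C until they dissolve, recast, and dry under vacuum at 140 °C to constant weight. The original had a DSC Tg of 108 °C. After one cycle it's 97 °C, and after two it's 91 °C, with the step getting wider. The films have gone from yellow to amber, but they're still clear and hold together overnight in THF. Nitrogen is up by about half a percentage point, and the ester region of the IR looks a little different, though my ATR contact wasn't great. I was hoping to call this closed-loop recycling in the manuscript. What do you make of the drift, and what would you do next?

My best bet is that the excess diamine is capping your crosslinking sites. Dissolving the scraps leaves much of it attached at one end, and the free end of 1,3-diaminopropane can attack its own enamine, closing a six-membered cyclic aminal. That ring links no chains and can survive hot vacuum drying, so constant weight doesn't mean the network is restored. It fits the nitrogen gain, lower and wider Tg, and altered IR, but needs confirming. Ester cleavage to amides, which is effectively irreversible, comes next, then free or pendant diamine. The amber colour is probably amine oxidation, and surviving THF only shows that a network remains.

To separate these, extract a ground sample with THF, redry it, and repeat the nitrogen analysis and DSC, using second heats to exclude moisture. Recovery points to free diamine. If the drift persists, run transmission IR in KBr. Unconjugated ester growing near 1739 cm⁻¹ without the ketone at 1714 suggests aminal. Ester loss and amide growth suggest cleavage, although the vinylogous urethane bands overlap. The clearest test is to heat a small model vinylogous urethane with diamine under your recycling conditions and follow it by NMR for aminal or released alcohol.

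For the next cycle, use less diamine, diluted in dioxane, at about 60 °C under nitrogen, and add fresh acetoacetylated sorbitol to restore 1.0 to 1.2 NH2 per acetoacetate before drying. Better still, try curing and recycling with hexamethylenediamine, which is too long to close that ring, though Tg will probably be lower. Hot pressing is your fallback, and virgin film given the same drying makes a useful thermal control.

For now, I'd write "chemically reprocessable" and report the 17 °C drop. Closed-loop needs stable properties over about three cycles, including swelling or rubbery modulus.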